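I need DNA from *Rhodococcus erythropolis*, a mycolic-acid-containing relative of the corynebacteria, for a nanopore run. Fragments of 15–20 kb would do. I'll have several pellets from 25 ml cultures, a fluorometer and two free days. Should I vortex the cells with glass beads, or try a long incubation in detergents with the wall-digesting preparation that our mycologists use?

Your choice depends on whether a product intended for one kind of wall can do anything to another. The advertised specificity won't settle that. It describes the dominant enzyme, whereas an incompletely purified product contains others that may find something to digest.

Ask whether the mycologists have Zymolyase. Its glucanase has no yeast glucan to work on in your cells, but it comes with protease. That may account for its success on *Corynebacterium glutamicum*, which resists detergents alone yet gives up roughly 20 kb DNA to detergents plus Zymolyase. Physical breakage of that organism yields 2–8 kb, so I suspect beads would leave you short too.

Try the incubation first. Yours is a different genus and the evidence covers only one isolate, so treat it as an experiment. Make up 250 mM NaCl, 2 mM EDTA, 5 mM DTT and 1 mg/ml RNase A with 2% each of SDS, Triton X-100 and Tween-80. Use 2 ml per pellet, with and without 30 units of Zymolyase 100T. Keep the initial 30 minutes at 50°C even if the fungal protocol runs cooler, as it is intended to encourage proteolysis, and then give 3 hours at 37°C. After gentle phenol–chloroform extraction, compare yields by fluorometry and sizes on a low-percentage gel. Commit the remaining pellets only if you recover enough DNA of 15 kb or more.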